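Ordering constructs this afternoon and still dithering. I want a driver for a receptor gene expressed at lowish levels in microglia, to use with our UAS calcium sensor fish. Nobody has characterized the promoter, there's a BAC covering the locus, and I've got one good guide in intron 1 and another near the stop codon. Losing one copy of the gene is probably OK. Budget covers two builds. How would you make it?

I'd make an intron 1 knock-in, which uses the native regulation, with the BAC as an independent backup.

1. Order a splice acceptor, in-frame 2A, KalTA4 and polyA donor with an eye marker. KalTA4 should amplify the weak expression. Include a guide site to linearize it in vivo, inject about 10 to 20 pg with Cas9 and guides, and check both junctions in F1.
2. Recombineer KalTA4 into the BAC at the start codon, add Tol2 arms and compare several founders.

Before ordering, check exon 1. If it encodes a signal peptide, which could drag Gal4 into the ER, or translation starts later, adjust the design or use a 2A fusion at the stop codon, which also preserves the receptor.

Screen with a bright UAS reporter, since resting calcium sensors are dim.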